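Fed cells seem an obvious negative control for a starvation signal. When they receive bafilomycin so that their recycling of proteins can be measured, however, the drug itself raises that signal, probably through reactive oxygen species. Dividing the starved value by this inflated reference understates the response.

A connection rate between neurons can be just as deceptive. Recording pipettes in rat hippocampal slices can miss many links, possibly because their leaking contents silence synapses. The fraction of connected pairs is calculated correctly, but may describe tissue already changed by the recording.

In both, the disturbance comes before the arithmetic, and the controls cannot reveal it because they share it.

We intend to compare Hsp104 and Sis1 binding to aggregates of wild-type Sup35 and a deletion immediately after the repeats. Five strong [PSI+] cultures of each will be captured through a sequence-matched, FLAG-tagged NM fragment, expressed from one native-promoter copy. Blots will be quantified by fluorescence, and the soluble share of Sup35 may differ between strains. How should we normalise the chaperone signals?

Any normalisation assumes that the bait left the living complexes as they were, and a bait that joins them may not. FLAG-NM stands where the drug and pipette solution stood, acting before any number is collected. With this deletion it eliminates a slight increase in aggregate size, possibly by recruiting chaperones itself. Binding could thus look normal when the mutant's is about 20% lower.

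A matching fragment can mask the mutation even at native, single-copy expression, so settle the bait first. Compare tracer-free strains on semi-denaturing agarose gels at matched protein levels. Then tag matching full-length Sup35 between M and C, and confirm that it retains the direction and approximate size of their difference. Measure the soluble fraction, s, as the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C divided by that after 100°C. With the validated bait, calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)].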